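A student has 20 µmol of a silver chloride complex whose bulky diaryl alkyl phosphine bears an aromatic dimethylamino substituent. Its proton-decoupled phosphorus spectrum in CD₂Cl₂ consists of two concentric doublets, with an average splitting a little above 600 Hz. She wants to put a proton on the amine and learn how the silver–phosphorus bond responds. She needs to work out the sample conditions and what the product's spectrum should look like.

Both silver isotopes have spin one-half, so each splits bound phosphorus into a doublet. The measurement therefore requires that bond to survive.

Acid opens two competing routes:

(a) Complex + HX → ammonium complex.

(b) Complex + HX → phosphonium salt + solid AgCl.

Precipitation drives (b). Triflate does little to stabilize the product of (a), so silver can leave even at −70 °C. Tetrafluoroborate presumably behaves similarly, though it is untested. Chloride can bind silver, favoring (a) through a soluble ammonium dichloroargentate zwitterion. Hence she should choose HCl.

One equivalent is 20 µmol ÷ 4 µmol/µL = 5 µL of 4 M HCl in dioxane. She should add it with dry ice cooling and compare spectra before and after at −70 °C.

Broad lines conceal splitting, so a featureless peak calls for warming to −60 °C, then −50 °C, stopping there to avoid decomposition. Either product can show a splitting near 500 Hz, but only Ag–P coupling survives proton decoupling. A ¹H–¹⁵N HSQC then locates the proton.

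The zwitterion is a calculation-based assignment for a single ligand, so she should verify her sample's stability with repeat spectra.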